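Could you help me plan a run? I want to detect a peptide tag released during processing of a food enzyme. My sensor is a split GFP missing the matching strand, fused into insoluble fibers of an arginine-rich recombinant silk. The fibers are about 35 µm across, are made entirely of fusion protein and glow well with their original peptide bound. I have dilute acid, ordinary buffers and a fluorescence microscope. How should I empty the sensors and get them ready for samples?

The decision that matters most is to keep salt high during both stripping and refolding. Dilute acid may expel the peptide, but your silk is positive. On neutralization, negative residues around the empty pocket could bind it and shut out the tag. This appears to happen with Ultrabithorax (Ubx) fibers, where 1.0–1.25 M NaCl restores sensing, 0.5 M is insufficient and 1.5 M leaves high background.

1. Inspect the charges around your pocket, since GFP's small net charge conceals the risk.
2. If possible, make 10–20 µm fibers from 10% fusion and 90% plain silk to limit retained peptide and fluorescent oligomers. Check that they tolerate the baths.
3. Make four baths, each with 50 mM Tris and 50 mM NaH2PO4, and allow 10 minutes per bath.
4. Strip at pH 2.0 with 1.25 M NaCl, 0.1% SDS and 100 mM 2-mercaptoethanol.
5. Wash at pH 8.75 with 0.3 M NaCl. This one dip in salt is intentional.
6. Wash at pH 7.5 with 1.25 M NaCl, 0.1% CHAPS, 10 mM 2-mercaptoethanol and 10 mM imidazole, then repeat with 20 mM imidazole. CHAPS helps clear the SDS.
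7. Incubate overnight at 25°C in 100 mM sodium phosphate and 0.5 M NaCl, pH 8.0, with and without 120 µM peptide.
8. Divide green fluorescence by diameter and normalize to untreated fibers. Ubx also supplies a blue dityrosine reference, which your silk may lack.
9. Vary the high-salt baths from 0.5 to 1.5 M in 0.25 M steps, and select the best ratio of signal with peptide to signal without it.

If both groups are dark, try more salt. If both glow, reduce salt, diameter or sensor fraction.

The mechanism is inferred and the recipe comes from one scaffold, so your salt series decides. Measure detection limits and reusability before relying on it for samples.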